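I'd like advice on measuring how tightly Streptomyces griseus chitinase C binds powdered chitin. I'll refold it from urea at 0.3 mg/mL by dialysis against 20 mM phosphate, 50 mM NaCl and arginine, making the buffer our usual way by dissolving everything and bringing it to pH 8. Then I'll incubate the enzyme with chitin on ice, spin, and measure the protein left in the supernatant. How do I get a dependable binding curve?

Change the buffer preparation first, because aggregated enzyme will pellet and look bound. Set the phosphate pH, add arginine free base, and let the pH stay where it lands, around 10–10.5. In practice, this chitinase loses arginine's protection against aggregation when that alkalinity is titrated away. Dialyse cold against 20 mM arginine for 16 hours, then 50 mM for 6–12 hours, leaving both unadjusted. Exchange the folded enzyme into plain pH 8 phosphate and clarify it. Then vary its concentration, include chitin-free controls, and fit bound against free protein.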